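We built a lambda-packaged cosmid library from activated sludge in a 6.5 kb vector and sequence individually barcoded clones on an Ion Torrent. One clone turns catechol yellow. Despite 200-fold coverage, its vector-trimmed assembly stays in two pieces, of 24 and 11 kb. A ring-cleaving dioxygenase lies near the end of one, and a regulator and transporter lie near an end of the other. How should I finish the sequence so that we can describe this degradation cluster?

First establish whether there is one cluster. Cosmids are ligated and packaged much as fosmids are, so a clone can carry two unrelated fragments alternating with two complete backbones. Ion Torrent reads are far too short to span a backbone. The copies assemble as one, and trimming leaves what looks like a single insert with a gap.

Your 35 kb makes a 41.5 kb molecule with one backbone and a 48 kb molecule with two. Phage heads take about 38 to 52 kb, so either is possible. I would proceed as follows.

1. Prepare DNA from a restreaked colony to exclude a mixture of clones.
2. Look for vector junctions in reads that have not had vector removed. An interrupted insert meets vector at two contig ends. Separate inserts meet it at all four, as would a mixture.
3. Calculate median backbone coverage over median insert coverage, which your barcodes permit. A value near two hints at a second backbone, whereas one is ordinary. Coverage is uneven, and neither this check nor the junction count has been validated, so continue to the next step.
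4. Get the decisive evidence by long-read sequencing. Keep the vector during assembly, close the circle, and accept each backbone only if individual reads traverse it with unique sequence at both ends.
5. Choose an enzyme with one site in the vector and none elsewhere. One product indicates one backbone and two indicate two. Use a gel that resolves large fragments, and check their sum against the assembly.

Should reads or a sequenced amplicon show a vector-free join, describe a single locus. Should backbones intervene, annotate and classify the fragments independently, check whether cloning truncated the terminal genes, and express the dioxygenase alone to test the colour reaction. For now, write that the two contigs may represent one insert or separately cloned fragments.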